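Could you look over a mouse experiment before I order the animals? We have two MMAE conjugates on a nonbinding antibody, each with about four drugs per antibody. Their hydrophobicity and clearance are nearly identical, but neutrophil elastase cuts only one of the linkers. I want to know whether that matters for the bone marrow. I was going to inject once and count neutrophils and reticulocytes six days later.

Give vehicle or either conjugate on days 1, 8, 15 and 22. Count cells before dosing on days 8 and 22, then on day 29, when you should also examine marrow sections. Make the late comparison between conjugates primary. Early injury appears to follow hydrophobicity, which you have matched, while cleavage-related injury seems to accumulate, so one injection could give a false negative. This schedule rests on limited rat evidence. Pilot a tolerable repeated dose in mice, and check linker stability in their plasma, where a carboxylesterase can also cut some linkers.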